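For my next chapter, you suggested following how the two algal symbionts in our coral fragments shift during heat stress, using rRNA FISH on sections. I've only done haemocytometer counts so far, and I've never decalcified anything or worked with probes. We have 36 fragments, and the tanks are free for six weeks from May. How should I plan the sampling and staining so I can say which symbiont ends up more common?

I'd sample the same fragments repeatedly and stain both symbionts in the same section with differently labelled probes, so each ratio comes from the same tissue. Back it with symbiont-specific qPCR, and get the staining working on spare fragments before May. Confirm their identities first, because rRNA probes can separate genera but may not separate close relatives, in which case qPCR or ITS2 sequencing should lead.

Use 18 heated and 18 control fragments, with at least three tanks each and parent colonies spread across both. Acclimate for a week, ramp by 0.5 to 1°C daily to about 2 to 3°C above the local summer mean maximum, and hold. Take 5 mm biopsies before heating, midway and at the end, finishing early if tissue starts sloughing. Freeze part of each for DNA. If the fragments are too small, sacrifice six per treatment at each time.

Fix overnight at 4°C in 4% paraformaldehyde in filtered seawater. Rinse, then decalcify in cold, RNase-free 0.5 M EDTA, pH 8, changed daily for one to two weeks, since acid damages RNA. Setting the piece in 1.5% agarose first holds the tissue together. Ask a histology lab for 5 µm paraffin sections.

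Start with published probes at their stated conditions, typically around 5 ng/µl at 46°C with probe-specific formamide. Include each symbiont alone, a nonsense probe and a no-probe section. Autofluorescence will be your main obstacle, so image unstained sections before ordering dyes. If sections prove troublesome, hybridize tissue slurry like that used for your counts, which loses only location.

Count at least 300 cells per sample, blind, across several well-spaced sections, recording unlabelled algae too, as stressed cells can lose signal and probes that pass their controls may still detect the two unequally. Get each sample's total from cell shape and autofluorescence, or from an all-symbiont probe on adjacent sections if bleached cells are hard to recognize. Report each symbiont as a fraction of that total, with the rest unassigned. Those could all belong to either, so call one more common only if it clearly exceeds half the total, and otherwise rely on qPCR corrected for copy number.

Compare the change in proportion between treatments, accounting for tank, colony and fragment. Keep up your haemocytometer counts per square centimetre, because they will tell you whether the winner multiplied or was simply lost more slowly.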